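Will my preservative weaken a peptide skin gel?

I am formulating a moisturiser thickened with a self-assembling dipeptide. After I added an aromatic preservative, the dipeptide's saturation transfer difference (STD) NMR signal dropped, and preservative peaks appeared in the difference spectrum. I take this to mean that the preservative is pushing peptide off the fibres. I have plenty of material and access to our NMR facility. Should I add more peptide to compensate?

Measure how much peptide is dissolved before changing the recipe. Make gels with and without preservative at identical total peptide concentration, wait for their signals to plateau, and integrate fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so solid fraction = 1 − visible concentration/total concentration.

This matters because your reading assumes a fixed number of sites, which fibres do not have. Your preservative could be building into them, even while visibly exchanging. Peptide STD can fall through slower release or a larger free pool, so it can drop whether the gel stiffens, softens or stays the same.

Next, request carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra, which show rigid material. Keep the samples wet, or dissolved preservative will precipitate and mislead you. Sharp peaks matching pure preservative, plus extra powder diffraction reflections, mean it has crystallised separately.

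Then repeat the STD with 0.25–6 seconds of saturation where only the network resonates, perhaps 0 ppm against a 40 ppm reference. Calculate (I₀ − Isat)/I₀, fit STD(t) = STDmax[1 − exp(−kt)], and compare the initial slopes, STDmax × k. Read everything together:

- Preservative STD with broad CP/MAS peaks supports incorporation. If more peptide is solid too, your gel may be firmer already.
- Weak STD without those peaks suggests surface contact, possibly with unchanged stiffness.
- If both are absent, the preservative probably stays dissolved. Should dissolved peptide rise, expect softening, and follow setting over time for hindered nucleation or growth.

As a cross-check, an incorporated, exchanging preservative should have similar T₁ values across its protons, tracking the peptide on warming and diverging on melting. Strong negative Overhauser effects between the two also support association. STD alone misses molecules that exchange too slowly.

Finally, measure the storage modulus, treating differences around 10% as possible noise. These rules rest on one crystalline gelator, and your peptide may behave differently.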